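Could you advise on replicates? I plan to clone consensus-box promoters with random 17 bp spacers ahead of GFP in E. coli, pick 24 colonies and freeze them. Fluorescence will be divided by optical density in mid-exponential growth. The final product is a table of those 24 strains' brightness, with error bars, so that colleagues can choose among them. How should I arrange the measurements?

Unequal cell density is the obvious concern, but your normalisation covers it. More interesting is that a mixture passes through a recovery step before you measure it. Members can vanish at such steps, as miR-124 can, for unknown reasons, on an early microRNA counting panel even when it dominates the sample. Very strong promoters may likewise never yield colonies, giving a library a false ceiling.

That may well happen here, but it misleads only if the survivors are taken to represent the whole design. Your table describes 24 strains, each measured directly, and absent variants cannot change their brightness.

Go ahead with independent cultures on three days, shuffle the well positions, subtract background, and report each strain's mean and standard deviation.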